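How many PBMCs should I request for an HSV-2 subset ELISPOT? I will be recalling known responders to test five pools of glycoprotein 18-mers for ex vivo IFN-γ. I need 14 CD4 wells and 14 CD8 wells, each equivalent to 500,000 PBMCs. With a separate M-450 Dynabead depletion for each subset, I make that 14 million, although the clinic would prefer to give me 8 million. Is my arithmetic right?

It is, but 8 million will do. The CD8 cells you would throw out with the beads give about as many spots as CD4-depleted PBMCs, so one separation covers both assays.

Rotate all your cells with washed anti-CD8 beads, about five per expected CD8 cell, for 20 minutes at 4°C. Whatever stays free on the magnet is your CD4 sample. Wash the rest twice and use it for CD8, without detaching beads or adding presenting cells. Bring each fraction to 1.6 ml, plate 100 µl per well, and incubate for 24 hours. Counts are then per 500,000 starting PBMCs.

Two mistakes will cost you spots. One is selecting with anti-CD4, as captured CD4 cells respond substantially less. The other is using one peptide concentration. Give CD8 wells 3.3 µg/ml per peptide and CD4 wells 0.33 µg/ml.

For different antigens or beads, or responses near the detection limit, you would first need a comparison against CD4-depleted PBMCs. For your known HSV-2 responses, accept the 8 million and plate both fractions.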